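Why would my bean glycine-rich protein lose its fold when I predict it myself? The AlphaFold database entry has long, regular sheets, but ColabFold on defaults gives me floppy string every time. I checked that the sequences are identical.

My best bet is that the two runs used different alignments. The database pipeline uses JackHMMER and HHblits, whereas ColabFold uses MMseqs2, which can leave glycine-rich repeats almost unaligned, probably because it suppresses compositionally biased matches. With little alignment to work from, AlphaFold often returns string, and repeating the run on the same alignment won't reveal the problem.

First, though, colour the database model by pLDDT and look at its predicted aligned error (PAE). If the sheets score above 70 with low PAE between strands, they are a stronger candidate. Near 50, a topology that recurs across runs is still worth keeping as a hypothesis, but don't trust its atomic details.

These are the causes I'd test, in order:

- The alignment is too thin. Check ColabFold's coverage plot, where fewer than about 30 sequences across the repeats is a warning. Download the database entry's alignment if offered, or build one with JackHMMER against UniRef90, small BFD and MGnify, leaving the repeats unmasked. Merge the hits, start with minimums of 50% query coverage and 20% identity, and confirm that the repeats gained depth. Supply it as an A3M file with msa_mode set to custom, changing nothing else. If the sheets return, you have your answer, and should report both searches.
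- There is too little sampling. Repeats can settle late or only in some runs, so try 12 to 24 recycles and four to eight seeds, and inspect all five models.
- Templates made the difference. The database pipeline uses them and ColabFold's default does not, so try switching them on. Supplying the database model itself as a template could recover the shape, but would be circular evidence.

If none of that works, run the full AlphaFold2 pipeline with the full databases and the monomer preset, which is the closest match to the original. You can also simply use and cite the database entry.

Even if you recover the sheets, treat them as a hypothesis. The extra hits may share only composition, AlphaFold can fold repeats into confident but spurious solenoids, and a glycine-rich cell wall protein may be flexible alone and ordered only when assembled. Similar sheets in related proteins, predicted without the signal peptide, would add some support. CD or FTIR can test for sheet content, though CD alone can mistake polyglycine-II structure for disorder, and testing the fold itself takes diffraction or NMR.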